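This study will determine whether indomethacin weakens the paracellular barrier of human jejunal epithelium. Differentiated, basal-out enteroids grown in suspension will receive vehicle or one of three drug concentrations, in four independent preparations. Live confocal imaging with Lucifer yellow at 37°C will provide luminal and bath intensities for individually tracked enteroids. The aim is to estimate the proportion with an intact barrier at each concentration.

The primary measure will be dye retention. Brightness cannot serve as evidence of injury, because sealed enteroids can accumulate Lucifer yellow, probably through BCRP efflux into the lumen. Since supporting data are limited and reports conflict, a pilot will verify accumulation and establish the loading plateau.

Polarity will be confirmed by ZO-1 staining, and stem-like enteroids will be tabulated separately. Following loading at 100 µM, provisionally for 30 minutes, approximately 40 enteroids per condition will be imaged for 90 minutes in calcium-containing medium. Retention is defined as R(t)/R(0), where R is luminal over adjacent bath intensity and time zero ends loading. A final image will follow 30 minutes of EDTA in excess of divalent cations.

Classification as intact requires loading, retention above a threshold separating untreated from EDTA controls, and a fall in R toward one after EDTA. Enteroids that fail to load will be reported as indeterminate at each dose.

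Secondary analyses will use bath washout to detect leaks offset by pumping, and Ko143 to assess dependence on BCRP.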